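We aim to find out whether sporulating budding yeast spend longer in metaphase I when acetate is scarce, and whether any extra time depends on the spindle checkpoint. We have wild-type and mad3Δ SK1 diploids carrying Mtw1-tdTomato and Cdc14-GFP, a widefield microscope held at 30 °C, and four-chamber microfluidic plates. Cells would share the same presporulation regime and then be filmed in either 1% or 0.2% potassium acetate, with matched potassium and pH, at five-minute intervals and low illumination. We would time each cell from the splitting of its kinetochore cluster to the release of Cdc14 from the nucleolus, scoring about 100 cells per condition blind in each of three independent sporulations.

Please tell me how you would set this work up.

Your timing method looks adequate. Metaphase I should last roughly half an hour, and five-minute frames add only about two minutes of error per cell, probably less than the natural spread. With 100 cells in each of three sporulations, a delay of five to ten minutes should be visible. Deleting MAD3 may shorten metaphase by itself, but comparing the acetate effect within each genotype handles that. Light damage is a modest concern at low illumination shared across conditions, and you have already matched potassium and pH.

I am less convinced that the cells will experience scarcity. Potassium acetate at 0.2% is about 20 mM. If a cell consumes something like 0.1 pmol per hour, a flask holding thirty million cells per millilitre loses about 3 mM per hour, so that medium could run out during meiosis. A perfused chamber behaves very differently. Even ten thousand cells would use only about 1 nmol per hour, while a flow of 5 µl per hour delivers 100 nmol. The concentration would stay near 20 mM throughout, probably well above the few millimolar or less at which uptake begins to fall off.

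These figures are rough, but consumption could be ten times higher without changing the picture. The risk is that both groups are well fed, giving a precise null result that says nothing about scarce acetate. Going too low has its own cost, since cells may never reach metaphase I, leaving you to time an unrepresentative few.

I would therefore first use one plate to perfuse wild-type cells with 1%, 0.2%, 0.02% and 0.005% acetate, keeping potassium and pH matched. Choose the low condition by delayed or reduced entry into the divisions, with most cells still dividing, and keep 0.2% only if it meets that test. Then run your design otherwise unchanged, with both genotypes and both media on each plate, asking across the three sporulations whether any delay shrinks in mad3Δ.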